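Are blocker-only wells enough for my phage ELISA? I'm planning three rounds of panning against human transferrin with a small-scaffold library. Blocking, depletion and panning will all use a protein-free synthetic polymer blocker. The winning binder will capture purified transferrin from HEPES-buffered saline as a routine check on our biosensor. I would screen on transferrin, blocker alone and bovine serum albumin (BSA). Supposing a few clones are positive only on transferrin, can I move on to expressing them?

Yes, those controls are enough for this job.

They fall short when the blocker contains a relative of the target. Depletion removes only some binders, so a clone can look clean on BSA and yet bind the purified relative about as well as the target. That is known for certain scaffold binders to lysozyme panned in milk, where the relative is α-lactalbumin. Had you chosen milk, it would be a risk worth testing for you too, since milk contains lactoferrin and some bovine transferrin.

Your blocker contains no protein, so it holds no transferrin relative. Your binder will also see nothing but purified transferrin in a defined buffer, and an instrument check makes no claim about selectivity. The standard workflow applies.

1. Deplete the library on blocked wells without target, then pan on transferrin. This reduces the number of clones that stick to the polymer or plastic.
2. Screen individual clones on transferrin, blocker-only and BSA wells on the same plate, using the same phage dilution for all three.
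3. Include wells without phage to show the background from your detection reagents, and phage carrying the unselected scaffold to show any binding that was there before selection.
4. Repeat the positives and drop any that give appreciable signal on blocker or BSA. Sequence the rest so that you don't express duplicates.
5. Purify the distinct leads and titrate them against transferrin in your HEPES-buffered saline, to confirm that they still bind when free of the phage.
6. Try them on the biosensor with a reference surface and buffer blanks, which let you subtract drift and nonspecific signal.

When you write it up, describe the winner simply as a transferrin binder. You don't need to buy a panel of related proteins, so go ahead and express the clones that pass your screen.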